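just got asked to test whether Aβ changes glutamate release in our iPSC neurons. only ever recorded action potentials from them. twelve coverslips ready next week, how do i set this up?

I'd record miniature EPSCs after Aβ or vehicle, but first check that your cultures have working synapses, since iPSC neurons often fire well before they connect.

1. Use two coverslips as a pilot. Voltage clamp at −70 mV with your usual solutions, look for fast inward currents, and confirm that 10 µM NBQX blocks them. If you see only a few per minute, give the rest another two or three weeks, ideally with astrocytes.
2. Order HFIP-treated Aβ42 now. For oligomers, dissolve it to 5 mM in dry DMSO, dilute to 100 µM in cold phenol red-free F-12, and leave it for 24 hours at 4 °C. Use low-binding tubes and prepare vehicle identically.
3. Treat five coverslips with 500 nM Aβ (monomer equivalent) and five with vehicle for 24 hours. Stagger treatments so you record both groups each day, and have someone blind you.
4. Record in 0.5 to 1 µM TTX and 50 µM picrotoxin. A cesium internal helps, but your potassium one will do. Wait three minutes after break-in, then record for five, filtering at 2 to 3 kHz and sampling at 10 kHz or more.
5. Aim for three or four cells per coverslip within an hour. Reject cells whose series resistance exceeds 25 MΩ or drifts over 20%.
6. Compare frequency and amplitude using fixed detection settings, with coverslips as your replicates.

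A frequency change with stable amplitude suggests altered release, but synapse loss can look the same. Fix the coverslips afterward and stain for synapsin, PSD-95 and MAP2 to check. If you can evoke EPSCs without TTX, paired pulses 50 ms apart add evidence about release probability. An unchanged ratio doesn't exclude altered release, so check with FM1-43 or pHluorin imaging before concluding there is no effect.

If minis are too sparse, spontaneous EPSCs without TTX are a fallback, though they also reflect firing. For acute effects, record a baseline and wash Aβ on for 15 minutes, using one cell per coverslip. Treat this round as a pilot, and plan on three independent differentiations. Aβ may raise release at low doses and reduce it at higher ones, but this varies between preparations, so also test 10 to 20 nM in those later rounds.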